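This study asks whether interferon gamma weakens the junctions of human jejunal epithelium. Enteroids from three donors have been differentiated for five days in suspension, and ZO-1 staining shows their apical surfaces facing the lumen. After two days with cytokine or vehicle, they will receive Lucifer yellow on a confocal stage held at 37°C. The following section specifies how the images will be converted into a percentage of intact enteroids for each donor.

Conventional scoring treats a fluorescent lumen as a failure, but that could reject our healthiest enteroids. Apical efflux, probably through BCRP, can concentrate Lucifer yellow behind sealed junctions. Because the evidence is narrow and laboratories disagree, we will verify accumulation in each donor's vehicle controls before applying these rules.

1. Load with 100 µM dye for 30 minutes, adjusting to the plateau in a pilot.
2. Track about 40 enteroids per group for 90 minutes with calcium present, tallying small, thin-walled ones separately.
3. Calculate R as lumen intensity over neighboring bath intensity, and express retention as R(t)/R(0) from the end of loading.
4. Add enough EDTA to exceed the medium's divalent cations. After 30 minutes, R should have dropped toward one.
5. Set each donor's threshold between the untreated and EDTA distributions. A pass requires loading, retention and release, while failure to load is ambiguous.

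Interferon might also alter transport, so parallel wells will be loaded with the BCRP inhibitor Ko143. We will also follow background-subtracted luminal signal after removing bath dye, since continued pumping could conceal modest damage.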